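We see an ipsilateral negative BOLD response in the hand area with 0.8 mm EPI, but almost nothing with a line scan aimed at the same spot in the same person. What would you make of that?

My best bet is that the line scan lacks the sensitivity to show it. Ipsilateral negative BOLD is often under 1%, and EPI lets you pool many voxels, whereas a line samples one small patch. The quickest test is to register the line's footprint onto the EPI, extract only those voxels, and compare that amplitude with the line scan's confidence interval. Measure the footprint on a phase-encoded image with the bands on, since standard saturation slabs have soft edges and can leave a line far wider than their nominal gap.

- If the interval includes the EPI amplitude, the methods don't yet disagree. Pool across depths, regress out cardiac and respiratory noise, and collect more blocks.
- If the EPI response vanishes within the footprint, you probably missed the patch or mixed positive and negative territory. Replan from the activation map, checking that the target isn't just a draining vein. If the line is too wide, step the gap down, into overlap if your scanner needs it, while enough centre signal remains. Much below 6 mm, you'll probably need custom bands, thin and sharp inside and thick outside.
- If EPI predicts a response you should have detected, check the same image for dilution by unsuppressed signal. Also compare echo times, aiming for about 25 ms with gradient echo at 7T. Spin echo would give much less.

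Next session, run both sequences with identical blocks, say 20 seconds on and 30 off, and include the contralateral hand as a positive control. A weak positive response points to placement or acquisition. Keep the resting hand relaxed, since mirror movements can cancel the effect. If the line stays inconclusive, take your depth profile from the EPI.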